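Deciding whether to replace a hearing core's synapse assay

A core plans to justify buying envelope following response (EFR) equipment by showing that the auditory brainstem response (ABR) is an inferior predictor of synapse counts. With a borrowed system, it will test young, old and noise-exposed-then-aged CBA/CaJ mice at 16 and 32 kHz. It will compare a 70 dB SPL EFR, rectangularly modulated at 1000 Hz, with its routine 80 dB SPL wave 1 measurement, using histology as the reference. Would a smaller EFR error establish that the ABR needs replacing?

**Problem:** The usual comparison lets the 80 dB amplitude stand for the whole ABR, which understates what the existing equipment can do. For broad loss in these mice, this EFR beats wave 1 at 80 dB SPL but performs about the same as wave 1 at 60 dB SPL. The expected result would therefore not establish a need for replacement. Changing one setting closes roughly the same gap.

**Fix:** Add a 60 dB SPL condition to every session, using 5 ms tone pips and 512 artifact-free trials. Build four models of the histological counts, using the 80 dB amplitude, the 60 dB amplitude, the EFR, and the 60 dB amplitude together with the EFR. Cross-validate them on identical folds, with each mouse confined to one fold.

**Expected outcome:** Lowering the level should cut ABR error by about half a synapse per inner hair cell. The combined model should be slightly better than either of its components.

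**Action:** Move the routine assay for broad loss to 60 dB, and buy the EFR system for this purpose only if the small gain from combining them is worth the price.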